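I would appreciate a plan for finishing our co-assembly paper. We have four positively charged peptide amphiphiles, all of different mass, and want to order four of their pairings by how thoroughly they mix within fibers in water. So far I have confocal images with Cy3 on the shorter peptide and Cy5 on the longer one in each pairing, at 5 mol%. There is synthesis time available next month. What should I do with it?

Use it to make the reverse conjugates and fresh unlabeled stocks. Putting Cy5 on the shorter peptide may give a different mean correlation and a different spread, even if the attachment site is remote from the β-sheet. Dyes probably upset each monomer's interactions differently, though that explanation is unproven. Replicates of your present scheme would simply repeat any bias.

Complete the set of eight conjugates and prepare eight labeled co-assemblies. For these and the unlabeled samples, combine monomers in hexafluoroisopropanol, evaporate it and take up the residue in dilute acid. Raise the pH gradually to where circular dichroism (CD) around 220 nm stops changing, so that residual micelles do not confuse later readings.

The decisive imaging check comes next. Obtain a zero-shift normalized cross-correlation for every fiber and view the two schemes side by side, without averaging them. A changed order, or a swap effect comparable to the differences among pairings, disqualifies the imaging ranking. Obvious self-sorting remains reportable.

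Now record plateau CD for an unlabeled composition series at a single total concentration. Subtract xθA + (1 − x)θB from each reading, with x the mole fraction of A and θA and θB the pure signals. A remainder larger than replicate error favors mixing. An additive result favors segregation only when the pure signals clearly differ.

For exchange, dilute unlabeled 1:1 copolymers and all four pure polymers 100-fold into D2O, and verify that they remain fibers. Measure each monomer's fully deuterated fraction by mass spectrometry over minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), in which a is the share exchanging at the faster rate k₁. Mixed partners grow alike kinetically. Segregated partners stay different, though both may slow. Where segregated pairings share a fast monomer, the one that retards it more is probably less segregated.

Publish the qualitative order common to CD and exchange, neither of which gives block length. Cite imaging as support if both schemes match it.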